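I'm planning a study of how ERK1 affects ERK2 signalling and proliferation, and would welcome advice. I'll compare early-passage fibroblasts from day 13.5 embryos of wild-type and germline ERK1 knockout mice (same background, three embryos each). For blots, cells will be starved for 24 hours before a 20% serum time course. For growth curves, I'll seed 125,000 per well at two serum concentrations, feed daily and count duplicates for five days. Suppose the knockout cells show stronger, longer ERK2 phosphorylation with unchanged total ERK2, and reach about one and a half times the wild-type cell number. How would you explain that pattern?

ERK1 and ERK2 are activated by the same MEK1/2 kinases, so removing ERK1 leaves ERK2 with less competition. That can increase its phosphorylation without changing its abundance. Losing ERK1's contribution to negative feedback could also prolong the response.

If that explanation proved wrong despite clean controls, I'd look first at the cells' history. Germline knockouts have developed without ERK1, and fibroblast preparations can differ in composition or approach to senescence, none of which a loading control reveals. A 1.5-fold difference is only about 0.6 of a doubling over five days, so a modest difference in attachment or growing fraction could produce it. However, matched backgrounds, early passages and separate embryos make a consistent culture accident unlikely. Curves that start together on day one and then diverge would exclude attachment. Developmental adaptation remains possible, though unchanged total ERK2 removes its most obvious form.

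The other hidden step is linking the blots to growth. You measure signalling after starvation and 20% serum, but proliferation under daily feeding, and more phospho-ERK2 might merely replace the missing phospho-ERK1. That limits a claim that total ERK output rises, but it doesn't undermine the change in ERK2. Sustained ERK activity promotes cyclin D1 expression and cell-cycle entry, so the two observations fit together well.

I'd explain the pattern as ERK1 normally restraining ERK2 activation, most simply through competition for MEK, with its loss allowing stronger, longer ERK2 signalling and probably thereby faster proliferation. Your design supports that as a working model, although it doesn't establish the mechanism. To test it, deplete ERK1 acutely in wild-type cells and restore it at near-normal levels in knockouts. Reversal by both normal and kinase-dead ERK1 would favour competition, while reversal only by normal ERK1 would favour feedback. Partial ERK2 depletion should remove the growth advantage if ERK2 drives it.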